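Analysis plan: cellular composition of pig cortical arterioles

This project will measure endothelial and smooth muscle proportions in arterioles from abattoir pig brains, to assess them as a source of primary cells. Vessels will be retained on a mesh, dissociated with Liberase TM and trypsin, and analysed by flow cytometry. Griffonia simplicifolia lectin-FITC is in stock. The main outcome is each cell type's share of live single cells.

Lectin binding will be assigned no cell identity until it has been validated. Treating it as endothelial, as in mouse brain, could count the wrong lineage, because in similarly digested rat brain arterioles it can label smooth muscle and miss endothelium. That observation has limited support, varies between laboratories and cannot be assumed for pigs.

A pilot will therefore combine the lectin with pig-reactive antibodies against CD31 and a myeloid marker, each in its own channel. Separate lectin-positive and CD31-positive populations will make smooth muscle a candidate identity. Substantial overlap will disqualify the lectin as a standalone muscle marker.

Any lectin-positive population negative for both antibodies will be sorted and compared with whole cortex and antibody-positive cells by quantitative RT-PCR. It will be accepted as smooth muscle only if ACTA2 and MYH11 are enriched and endothelial, myeloid, glial and neuronal markers are depleted. Otherwise, a validated muscle antibody will be used.

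Endothelium will always be counted as CD31-positive, non-myeloid cells. Each percentage will equal 100 times the gated count divided by all live singlets.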